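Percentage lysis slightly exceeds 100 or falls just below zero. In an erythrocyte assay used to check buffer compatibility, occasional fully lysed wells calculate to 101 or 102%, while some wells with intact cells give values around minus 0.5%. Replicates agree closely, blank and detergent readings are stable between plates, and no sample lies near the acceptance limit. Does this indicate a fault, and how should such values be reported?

No, this doesn't indicate a fault. It is the scatter you should expect at the ends of a normalised scale, and with close replicates, stable controls and nothing near the acceptance limit, there is no reason to repeat the work.

Your 0 and 100% points are the averages of control wells, which have their own small pipetting and reading errors. A fully lysed sample will therefore sometimes read a little above the detergent mean, and an intact one a little below the negative control. If the controls are 1.0 absorbance unit apart, 102% is an excess of just 0.02, and minus 0.5% is a shortfall of 0.005.

For reporting, I would do the following:

- Keep the calculated values in your records and use them for means and standard deviations. Changing individual wells to 0 or 100 biases the mean and understates the variation.
- Report each sample's mean and standard deviation to no more than one decimal place, with the number of replicates and whether it passes. Let graph axes extend slightly beyond 0 and 100 so that every point shows.
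- If a summary or certificate needs a simpler result, report low values as below your quantitation limit, provided you have established one. If the form accepts only 0 to 100, cap the final mean and say that you have done so.

A suitable footnote would be: "Lysis was calculated relative to the negative (0%) and detergent (100%) controls on each plate. Values slightly outside this range reflect measurement variation and are reported without adjustment."

It would only be worth investigating if a particular buffer repeatedly fell outside the range by more than the normal control scatter. To define that, convert the individual control wells from your existing plates to percentages and take three standard deviations either side of each control mean. Writing those tolerances into the method will save you having to explain each 102% to a reviewer.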